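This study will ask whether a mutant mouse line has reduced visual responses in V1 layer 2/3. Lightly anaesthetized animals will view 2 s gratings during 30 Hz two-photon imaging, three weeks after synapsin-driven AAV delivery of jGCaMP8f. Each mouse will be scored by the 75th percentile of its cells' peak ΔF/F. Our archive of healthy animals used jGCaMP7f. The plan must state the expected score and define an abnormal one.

Each recorded peak arises from a train of overlapping calcium transients, sampled once every 33 ms. Fast-decaying signals can crest between samples and probably accumulate less. Consequently, although all three jGCaMP8 variants outperform jGCaMP7f for one spike, their grating peaks here are about 0.4 (8f), 0.85 (8m) and 1.9 (8s) times its value. An unchanged or slightly relaxed norm would make healthy mice look impaired.

We will therefore set the expected score at 0.4 times the archived benchmark. Because this factor is approximate and thinly supported, abnormality will be defined against the per-animal distribution of healthy jGCaMP8f controls.

Both datasets will use five trials, 0.7 times neuropil subtraction, a 0.7 s prestimulus baseline and preferred-stimulus peaks. Inclusion will require an evoked increase by one-way ANOVA at P < 0.01, without an amplitude floor.

To estimate missed peaks, we will compare a narrow-field 120 Hz recording with every fourth frame of itself, handling blanks identically. Any change in stimulus, frame rate or preparation will require remeasuring the factor.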